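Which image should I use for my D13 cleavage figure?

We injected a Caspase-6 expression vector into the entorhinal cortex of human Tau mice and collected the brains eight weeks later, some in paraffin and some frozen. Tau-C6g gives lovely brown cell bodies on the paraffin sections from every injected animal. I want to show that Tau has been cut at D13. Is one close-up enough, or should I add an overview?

**Best answer:** Neither image would show that. Tau-C6g labels paraffin sections even from ordinary mice, whose Tau has no epitope for it. Make the figure a denaturing western of your frozen tissue, with recombinant human Tau, before and after Caspase-6 digestion, as the reference. Look for a Tau-sized band in your samples that wild-type brain and the undigested protein both lack. It must exceed that of uninjected human Tau mice to implicate Caspase-6. If nothing appears, leave the question open, because the antibody can overlook cleaved brain Tau while detecting the recombinant digest.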